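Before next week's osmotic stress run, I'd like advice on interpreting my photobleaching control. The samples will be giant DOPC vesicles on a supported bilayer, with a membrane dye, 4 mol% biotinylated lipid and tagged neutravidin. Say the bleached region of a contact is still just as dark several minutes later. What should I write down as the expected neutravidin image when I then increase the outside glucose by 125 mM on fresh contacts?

A quick reading would predict bonds snapping in place under a uniformly bright patch, and would miss the holes. Linkers that look frozen after bleaching are still forced aside as blisters open. Write down "dark holes, with total linker signal initially conserved in the remaining contact."

To test this, capture membrane and neutravidin images throughout the shock. Integrate neutravidin intensity above background over the adhered zone, using an unshocked sample to compensate for bleaching. Pursue breakage or anchor pull-out if the integral drops or the blisters keep their label. Otherwise, record the linkers as displaced.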